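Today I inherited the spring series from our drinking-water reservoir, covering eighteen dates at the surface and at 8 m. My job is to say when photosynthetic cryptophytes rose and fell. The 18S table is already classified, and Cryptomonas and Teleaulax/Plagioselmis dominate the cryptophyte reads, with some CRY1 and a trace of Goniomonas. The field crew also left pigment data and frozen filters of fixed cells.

My first thought is to delete the two known heterotrophs and plot the remainder. But that assumes a genus name guarantees a chloroplast. Cells with no visible plastid apparently get classified beside photosynthetic relatives, and before a bloom they may far outnumber them. I could end up reporting an algal peak that never happened.

So the filters have to supply the curve. I will run CARD-FISH, which labels target cells fluorescently, with CryptoB for cryptophytes and separately with a CRY1 probe, counterstaining with DAPI. Once I have checked specificity and seen that processed phototrophs still glow, I will score every positive cell for chloroplast autofluorescence.

For each date and depth, I will plot (plastidic positives ÷ all stained eukaryotes) × eukaryotes per milliliter. The same calculation for aplastidic cells, minus CRY1, estimates the heterotrophs that dropping CRY1 would miss. Reads and pigments get their own panels.

Support for this problem is still thin, so those counts will tell me its size here. I cannot apply one correction factor, because the plastidic share shifts through the season.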